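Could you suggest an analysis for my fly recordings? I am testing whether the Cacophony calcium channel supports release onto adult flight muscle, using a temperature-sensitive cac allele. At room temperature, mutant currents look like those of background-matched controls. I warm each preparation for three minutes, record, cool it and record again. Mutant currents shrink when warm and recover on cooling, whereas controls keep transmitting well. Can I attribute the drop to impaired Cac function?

Yes, and a standard repeated-measures comparison will do. I would ask for more if you had suppressed cac with RNAi throughout development. Prolonged knockdown can lower partners such as Rbp, making their expression an essential part of validation. Your defect appears within three minutes and reverses on cooling, which is too quick for partners to be lost and replaced through changes in gene expression. You can proceed without profiling them.

1. Average the evoked amplitudes for each fly at baseline, during warming and after recovery. Apply the same recording quality criteria to both genotypes.

2. Express the warm and recovery values as fractions of that fly's baseline.

3. Compare the warm fractions between mutants and controls, with each fly counted once. This accounts for the ordinary effects of temperature on transmission.

4. Report the difference with its confidence interval, and plot recovery to show that the preparations had not simply deteriorated.

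If that comparison bears out your description, conclude that normal evoked release at this synapse acutely requires Cac function.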